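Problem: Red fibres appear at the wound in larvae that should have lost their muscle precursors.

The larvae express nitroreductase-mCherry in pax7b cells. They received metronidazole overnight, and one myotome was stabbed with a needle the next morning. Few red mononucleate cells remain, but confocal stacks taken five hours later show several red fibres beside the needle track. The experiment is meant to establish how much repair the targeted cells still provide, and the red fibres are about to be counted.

Likely cause: Dying precursors release abundant mCherry, which probably enters injured fibres as well as phagocytes. An existing fibre can therefore turn red without any precursor having fused with it, either before or after treatment. Counting it overstates survival and repair. Vehicle and unwounded controls will not reproduce this labelling, because it needs both ablation and injury.

Remedy: Record the present fibres as probably injured fibres that took up mCherry, noting that earlier labelling cannot be excluded. Then repeat the experiment so that each fibre has a history.

1. Prepare treated and vehicle larvae, each with wounded and unwounded myotomes.
2. Collect 3D stacks of the same myotomes after treatment but before wounding, a few hours after wounding, and daily for about three days. Keep the settings constant.
3. Set aside fibres that were red before wounding as pre-existing label.
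4. Exclude fibres that turn red within hours, only at wounds in ablated larvae, and then fade. This step matters most, since even a few can distort a small count.
5. Count as candidate repair only fibres that gain lasting label from about one to two days. Take the window from vehicle larvae, because larger wounds heal more slowly.
6. Film doubtful cases about every ten minutes. True fusion shows an identifiable mononucleate cell merging with a fibre as its label spreads.
7. Assess survival separately by counting intact mononucleate precursors against vehicle controls, omitting fast-moving, debris-laden phagocytes. Compare with an independent reporter, since the transgene can miss cells.
8. Report the excluded fibres and phagocytes.

Successful ablation should greatly reduce newly labelled fibres at two days, although a small wound may still appear to heal normally. Uptake is inferred from timing and conditions, so call it probable. Label that persists or appears in uninjured fibres needs another explanation.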